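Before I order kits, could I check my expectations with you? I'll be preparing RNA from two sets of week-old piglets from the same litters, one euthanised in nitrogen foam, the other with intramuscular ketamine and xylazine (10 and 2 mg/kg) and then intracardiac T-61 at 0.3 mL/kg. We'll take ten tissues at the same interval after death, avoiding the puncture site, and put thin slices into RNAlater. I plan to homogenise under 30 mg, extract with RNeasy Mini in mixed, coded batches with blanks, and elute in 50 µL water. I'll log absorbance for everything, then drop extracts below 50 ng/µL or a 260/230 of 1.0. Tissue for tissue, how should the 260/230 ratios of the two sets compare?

Let's imagine we get a misleading comparison despite clean blanks, and work backwards. Blanks contain no tissue, so they can't reveal drug carryover. Ketamine at 10 mg/kg averages roughly 0.3 µg in a 30 mg slice, and T-61 adds a few micrograms, with more in heart and lung. To shift the ratio, we would need something like micrograms in the eluate. These small molecules should pass through the silica and wash away, so even tenfold local enrichment is unlikely to matter.

Could the killing method act through yield instead? Residual guanidine thiocyanate depresses 260/230 most when RNA is dilute. However, minutes of anoxia or anaesthesia should barely change total RNA content, and mixed batches spread salt carryover across both sets.

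Finally, our cutoffs could hide a difference by removing more poor extracts from one set. Since we log every absorbance first, we can compare the ratios before exclusion and see any imbalance.

So we should expect similar 260/230 ratios in the two sets, tissue for tissue, with no consistent effect of euthanasia method. Good extracts should sit at roughly 1.8–2.2, while low-yield tissues such as fat or muscle will tend to be lower and more scattered in both sets.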